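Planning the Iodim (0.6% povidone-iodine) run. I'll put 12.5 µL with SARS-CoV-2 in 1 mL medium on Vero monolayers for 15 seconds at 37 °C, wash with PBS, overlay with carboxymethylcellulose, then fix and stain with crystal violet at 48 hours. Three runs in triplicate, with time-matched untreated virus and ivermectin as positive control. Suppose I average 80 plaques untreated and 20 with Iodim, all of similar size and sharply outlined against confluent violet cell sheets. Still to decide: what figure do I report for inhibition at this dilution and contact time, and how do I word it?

The iodine touches the cells as well as the virus, so cell damage could in principle lower the count by leaving fewer healthy cells to form plaques. Here, though, the product is diluted about 80-fold, to roughly 0.0075% povidone-iodine, and is washed off after 15 seconds. Toxicity sufficient to remove three quarters of the plaques should leave thin or patchy sheets, or altered plaques. Confluent sheets with sharp plaques of unchanged size give no reason to suspect it. The short adsorption time is shared by the untreated wells, so it does not bias the comparison.

Inhibition is 100 × (1 − 20/80) = 75%, equivalent to a fourfold or 0.60 log₁₀ reduction. I'll average the triplicates within each run, calculate inhibition against that run's untreated control, and report the mean and SD of the three run values. The ivermectin result goes alongside as the assay control.

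Because virus, product and cells are present together, I'll describe the outcome as plaque reduction, and give the final concentration so that nobody takes it for the performance of undiluted Iodim.

Wording for the report: "Iodim, diluted approximately 1:80 in medium (about 0.0075% povidone-iodine) and present during a 15-second inoculation at 37 °C, reduced SARS-CoV-2 plaque formation on Vero cells by 75% (0.60 log₁₀) relative to time-matched untreated virus, from a mean of 80 to 20 plaques per well (three independent runs in triplicate). Monolayers remained confluent and plaque size was unchanged."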